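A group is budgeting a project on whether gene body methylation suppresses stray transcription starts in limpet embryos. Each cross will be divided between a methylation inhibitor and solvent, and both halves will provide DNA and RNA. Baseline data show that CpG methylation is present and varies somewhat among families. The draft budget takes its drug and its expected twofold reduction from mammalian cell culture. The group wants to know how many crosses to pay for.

A count based on a twofold reduction could be far too low, and the borrowed drug might yield only arrested embryos.

Suppose cross i has baseline methylation bᵢ, measured as methylated over total CpG calls. Its control reads bᵢ plus noise, and its treated half reads bᵢ − d plus noise. Subtraction cancels the baseline, leaving differences with mean d and standard deviation s. Their average has standard error s/√n. For 80% power at two-sided 5% significance, d must reach 2.8 standard errors. Squaring, with a small-sample allowance, gives n ≈ 8(s/d)² + 2.

A fivefold smaller loss thus multiplies the leading term by 25. Yet d cannot be borrowed, because cytidine analogs transfer poorly even between relatives and may remove a few percent or nothing.

Estimate d and s from at least three limpet crosses, comparing GSK-3484862 (about 5 µM), zebularine (10–100 µM) and any other candidate against solvent by shallow enzymatic methyl sequencing with conversion controls. Use the lowest reproducibly demethylating dose that preserves gastrulation and patterning.

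This n establishes demethylation only. Stray starts may require more crosses, and attributing them requires independent evidence.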